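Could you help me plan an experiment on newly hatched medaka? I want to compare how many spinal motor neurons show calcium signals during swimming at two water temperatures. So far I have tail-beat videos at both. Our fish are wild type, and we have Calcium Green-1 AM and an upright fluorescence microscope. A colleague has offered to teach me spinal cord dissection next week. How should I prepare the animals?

Remove only the skin. Dye probably enters through motor axons in muscle, so deeper dissection could sever that route and expose interneurons.

Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4) and dilute 1:50 in Ringer's. Anesthetize, skin both midbody flanks, bathe for a full hour in darkness, and wash.

In larval zebrafish, expect most local motor neurons to load, with few other cells. Medaka need their own validation: load Rhod-2 AM alongside an independent green motor neuron marker, then count missed motor neurons and dyed cells lacking the marker.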